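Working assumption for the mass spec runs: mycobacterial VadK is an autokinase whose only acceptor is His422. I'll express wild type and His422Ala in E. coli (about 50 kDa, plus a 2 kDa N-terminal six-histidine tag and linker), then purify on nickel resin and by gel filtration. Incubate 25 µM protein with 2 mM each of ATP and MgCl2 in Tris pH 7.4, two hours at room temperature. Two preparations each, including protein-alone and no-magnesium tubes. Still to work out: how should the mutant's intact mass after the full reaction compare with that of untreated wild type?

Let's put the masses on the board. A histidine residue is 137.14 Da and an alanine residue is 71.08 Da, so the substitution removes about 66 Da. A phosphate adds 80 Da. If His422 is the only acceptor, the mutant has nowhere to put one, however long we leave it with ATP and magnesium.

Could the tag distort this? Its 2 kDa is on both proteins, so it cancels. It might change how fast wild type phosphorylates itself, but we are comparing a protein with no acceptor against one given no ATP. To matter, the tag would have to accept phosphate itself, which goes against our assumption and is unlikely for a reaction that needs a precisely positioned histidine. Tagged proteins from E. coli can carry a gluconoylated satellite at +178 Da, but we can recognise that in the protein-alone tubes and compare the unmodified peaks.

Next, is untreated wild type really unphosphorylated? It has met ATP and magnesium inside E. coli, so some could arrive already modified. Phosphohistidine is labile, though, and has the whole purification without ATP, plus any acidic desalting, in which to decay. We would lose our reference peak only if occupancy stayed nearly complete, which is unlikely. Partial carry-over would simply give a second peak 80 Da above the sequence mass, and 146 Da above the mutant, which our protein-alone spectrum would identify.

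So we expect the fully treated mutant to be about 66 Da lighter than untreated, unphosphorylated wild type, with both near 52 kDa, a difference readily measured by deconvoluted electrospray. The mutant should have the same mass in its full-reaction, protein-alone and no-magnesium tubes. Only wild type given both ATP and magnesium should show substantial growth of the +80 Da peak, and we should keep its acid exposure brief to preserve that signal.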